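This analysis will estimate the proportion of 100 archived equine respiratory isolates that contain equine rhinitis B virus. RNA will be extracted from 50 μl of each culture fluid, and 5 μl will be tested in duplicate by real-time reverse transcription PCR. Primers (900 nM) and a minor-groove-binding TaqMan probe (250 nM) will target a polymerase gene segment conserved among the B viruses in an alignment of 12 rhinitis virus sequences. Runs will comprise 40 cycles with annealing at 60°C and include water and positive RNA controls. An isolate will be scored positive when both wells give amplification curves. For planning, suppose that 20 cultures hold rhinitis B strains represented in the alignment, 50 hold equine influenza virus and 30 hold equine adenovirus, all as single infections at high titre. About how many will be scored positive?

The count depends on whether the 80 cultures holding other viruses stay negative and whether the 20 rhinitis B cultures all amplify.

Cross-reaction deserves a thought, because high-titre cultures supply a great deal of non-target nucleic acid, and adenovirus DNA can come through an RNA extraction. To produce a signal, however, both primers would have to bind close together in the right orientation, and the probe would have to bind between them at 60°C. Influenza virus and adenovirus are unrelated to this picornavirus, and their polymerase genes have no meaningful nucleotide similarity to its own. Occasional mispriming or primer dimers at 900 nM would not ordinarily cleave the probe, and short minor-groove-binding probes tolerate mismatches poorly. Even one extra positive would require this improbable match to give curves in both wells. Equine rhinitis A virus would be a more relevant test of specificity, but it is absent from your planning set.

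False negatives could arise from sequence variation or inhibition. Rhinitis B viruses are diverse, and an alignment of 12 sequences may miss some variants in the real archive, but you have specified strains represented in it, so the binding sites should match. Extracted culture fluid is also a fairly clean template. At high titre, curves should appear well before cycle 40, roughly between cycles 15 and 25, so extraction losses or inhibition would have to cost several orders of magnitude to turn a result negative. Requiring both wells to amplify sacrifices sensitivity only near the detection limit, far below these samples.

With the water and positive controls behaving properly, you should expect about 20 of the 100 isolates to be scored positive, or 20%. These will be the rhinitis B cultures, while the 50 influenza and 30 adenovirus cultures should be negative.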